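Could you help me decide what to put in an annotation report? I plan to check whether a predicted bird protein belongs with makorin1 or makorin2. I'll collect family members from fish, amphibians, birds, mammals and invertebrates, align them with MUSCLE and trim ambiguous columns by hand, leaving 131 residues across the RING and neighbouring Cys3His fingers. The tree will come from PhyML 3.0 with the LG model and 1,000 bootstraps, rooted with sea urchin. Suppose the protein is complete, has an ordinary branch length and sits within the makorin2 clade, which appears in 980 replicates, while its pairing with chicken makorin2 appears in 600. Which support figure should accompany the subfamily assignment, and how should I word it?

A bootstrap value belongs to one particular grouping, so quote the one that matches your claim. Subfamily membership depends on the branch separating all the makorin2 sequences, including your protein, from the rest. That grouping appears in 980 of 1,000 replicates.

The 60% value concerns only whether chicken is its closest relative within that group. An alignment of 131 conserved residues can readily separate ancient paralogues while containing too few differences to order the birds, so weak support there does not weaken the assignment. A complete sequence with an ordinary branch length also gives little reason to suspect an artefactual placement.

Quote 98%, and word it like this: "The predicted protein is assigned to the makorin2 (MKRN2) subfamily, falling within the makorin2 clade with 98% bootstrap support in a maximum-likelihood analysis (PhyML 3.0, LG model, 131 aligned positions, 1,000 replicates, rooted with sea urchin)."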